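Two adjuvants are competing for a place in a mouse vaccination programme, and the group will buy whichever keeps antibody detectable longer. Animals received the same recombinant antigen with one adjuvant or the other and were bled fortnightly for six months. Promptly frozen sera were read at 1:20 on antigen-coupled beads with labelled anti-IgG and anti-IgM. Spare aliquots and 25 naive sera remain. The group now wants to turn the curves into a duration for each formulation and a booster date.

Suppose the specific signal decays from A with half-life h. It reaches a cutoff lying C above background at time T = h × log₂(A/C) after the peak.

These sera retain complement, which can obstruct the secondary antibody and divide the signal by a factor s of roughly 2 to 10. Observed duration becomes T − h × log₂(s), about one to three half-lives too short. Since s can differ between samples, even the adjuvant ranking could change, although every peak remains positive. Diluting reduces s but also A, so it can recover abundant IgG while leaving faint IgM invisible.

The remedy is to reduce s at low dilution. Heat undiluted aliquots once at 56°C for 30 minutes. This does not help in every laboratory, so first compare treated and untreated peak, late and naive sera from 1:20 to 1:160. If separation improves, rerun both complete time courses heated, usually at 1:20.

Heating can also shift C. Recalculate each isotype's cutoff as the mean plus three standard deviations of the matching heated naive sera. Only then estimate durations, choose the adjuvant and schedule the booster.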